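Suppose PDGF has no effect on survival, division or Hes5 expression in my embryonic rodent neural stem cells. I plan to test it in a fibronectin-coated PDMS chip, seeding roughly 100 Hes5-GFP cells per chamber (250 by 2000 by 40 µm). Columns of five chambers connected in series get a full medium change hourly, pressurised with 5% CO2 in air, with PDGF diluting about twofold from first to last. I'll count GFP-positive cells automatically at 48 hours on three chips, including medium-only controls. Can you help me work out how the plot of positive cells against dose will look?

Dose is tied to position in this chip, so an inactive factor could appear active if the first and last chambers differed in some other important way. The obvious candidate is nutrition, because downstream cells receive medium that has passed over upstream cells.

Each chamber holds 0.25 × 2 × 0.04 mm, or 20 nL. Typical neural stem cell medium contains roughly 20 mM glucose, giving about 400 pmol per chamber. At a rough consumption of 0.1 to 0.3 pmol per cell per hour, 100 cells use 10 to 30 pmol between changes, or under 10%. Even after two doublings, most of the glucose remains. Moreover, consumption occurs mainly while the medium sits in each chamber. During a full change, fresh medium passes the upstream cells only briefly, so depletion does not accumulate along the series. Oxygen arrives through the PDMS, and the 5% CO2 supports buffering throughout. Starvation would require much greater consumption or badly incomplete exchange.

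Secreted factors could also travel downstream, but hourly replacement limits their accumulation, and the Notch signalling that drives Hes5 depends mainly on local cell contact. Identical chambers in series also carry the same flow, so they experience similar washing and shear. Those effects may change the overall number of positive cells, but they should be shared across doses and by controls on the same feeding schedule.

The plot should therefore be approximately flat, with GFP-positive counts at every PDGF dose matching the medium-only controls within scatter. Its height need not be 100, since it depends on baseline division, survival and retention of Hes5 expression over 48 hours. Uneven seeding alone could contribute roughly 10% variation between chambers. Plotting the medium-only columns by chamber position provides a direct check, and they should be flat as well.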